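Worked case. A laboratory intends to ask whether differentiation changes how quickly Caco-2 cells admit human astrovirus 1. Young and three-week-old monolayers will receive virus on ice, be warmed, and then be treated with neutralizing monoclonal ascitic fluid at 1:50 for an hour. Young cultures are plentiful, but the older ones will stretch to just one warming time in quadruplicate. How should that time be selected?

Observe that entry is defined here by the failure of an added blocker. Any endpoint defined in this way runs on a schedule set jointly by the process and the blocker, and cannot be deduced from the sequence of physical steps. A worker who allowed the textbook few minutes for endocytosis would find that the monoclonal suppressed nearly all foci in both cultures, concealing any difference between them.

Nor does genome release supply an upper limit. Its half-time is about 43 minutes, whereas half-escape takes roughly 60 with a monoclonal and 120 with polyclonal serum. Interference with entry already begun is a possible, untested explanation.

The time must therefore be measured with the reagent in hand. Using young monolayers and a fixed antibody temperature, add the monoclonal at 0, 30, 60, 120, 180 and 240 minutes. Expect essentially no foci at zero, since survivors suggest weak neutralization or premature warming. Interpolate the time at which counts reach half those without antibody. Compare both ages at that time, dividing each by its own antibody-free wells.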